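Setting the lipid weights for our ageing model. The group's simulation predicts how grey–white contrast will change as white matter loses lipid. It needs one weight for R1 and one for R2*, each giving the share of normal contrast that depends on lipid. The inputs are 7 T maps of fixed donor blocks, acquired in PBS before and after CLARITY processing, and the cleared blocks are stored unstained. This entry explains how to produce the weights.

Do not enter the PBS contrast loss straight into the model. Cleared blocks can swell to around threefold volume, which weakens whatever contrast survives. Weights that include this dilution would make the simulation overpredict the effect of losing lipid.

1. Segment grey and white matter in both existing scans. Returning a block to PBS does not return it to size, so matching buffers can hide very different water contents.
2. Move the blocks into 47.5% 2,2′-thiodiethanol (TDE), let volumes and rates level off, and rescan before staining. This step matters most, because it reconcentrates the remaining material and can bring back some contrast.
3. Confirm that each tissue is near its baseline volume, since shrinkage varies.
4. Include a vial of medium in every session, and review it along with the echo decays. TDE has its own signal and changes relaxation.
5. Compute C = R(white) − R(grey) and the loss 1 − C(after)/C(baseline) for each rate in each medium. R1 and R2* need not recover equally.
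6. Recompute the contrasts from (tissue rate − medium rate) × (current volume/baseline volume). This check is unvalidated, but matching PBS and TDE values favour dilution, while a mismatch points to solvent effects or an inadequate correction.
7. Assay adjacent tissue for iron and lipid. Iron removal can masquerade as a lipid effect, especially in R2*, while slowly clearing white matter can retain lipid contrast.
8. Run the simulation with both sets of losses, labelled as buffer-matched and volume-matched. Neither is a pure lipid weight, and the PBS set is probably too high. Flag any prediction that depends on the choice.
9. Repeat these measurements for any new tissue type or clearing chemistry. The evidence for recovery is only qualitative, is confined to aged human tissue, and leaves shrinkage and solvent effects unseparated, so there is no standard factor to borrow.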